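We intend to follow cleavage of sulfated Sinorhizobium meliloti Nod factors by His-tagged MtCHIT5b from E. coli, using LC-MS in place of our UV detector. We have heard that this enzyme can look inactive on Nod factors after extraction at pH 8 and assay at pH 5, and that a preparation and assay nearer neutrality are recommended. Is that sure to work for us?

Yes, this enzyme releases lipodisaccharides from those substrates when extracted at pH 7.5, immediately mixed with glycerol after elution, neutralised and assayed fresh at pH 7. Seeing them still requires a sound batch and adequate sensitivity.

At low conversion, signal equals active enzyme × turnover rate × time × product recovery × detector response. A blank therefore means only that these terms together fell below detection. The pH 8 and pH 5 routine can give such a blank while chitin oligomers are still hydrolysed. Perhaps handling reduces the first term, perhaps acidity reduces the second, or perhaps turnover is low to begin with. Changing detectors alters only the last term.

It follows that preparation and assay pH must be varied separately. Purify halves of one pellet by the two routes, then test each in pH 5 acetate and pH 7 phosphate. Hold everything else constant, with 0.25 µg/mL enzyme, 60 µM substrate and 12 hours at 37 °C. Include empty-vector and oligomer controls. Adopt whichever change brings out the product ions, or retain the older routine if it matches the new one.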